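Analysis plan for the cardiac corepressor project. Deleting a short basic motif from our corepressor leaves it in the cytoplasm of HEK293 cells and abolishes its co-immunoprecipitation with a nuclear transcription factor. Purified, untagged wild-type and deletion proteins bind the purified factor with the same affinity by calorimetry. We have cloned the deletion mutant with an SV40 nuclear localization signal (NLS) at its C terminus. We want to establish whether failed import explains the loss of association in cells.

We will use the standard rescue experiment. Such a rescue can mislead when it is the only evidence that a basic motif is dispensable for binding, because the added NLS is also basic and might take the motif's place in the complex. That situation calls for point mutants of the native motif that remain nuclear. Here, the purified deletion protein binds normally while carrying neither signal. There is no binding defect for the SV40 sequence to conceal, and the remaining question concerns location.

1. We will express wild type, the deletion, and each of these with the added NLS, all carrying the same epitope tag. Empty vector will define background, and DNA amounts will be adjusted to give similar protein levels.
2. We will image all four constructs with a nuclear counterstain. The rescue construct must accumulate in the nucleus before its association can be interpreted.
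3. We will lyse all samples under the same conditions, confirm that the transcription factor is extracted, and immunoprecipitate through the tag.
4. We will blot inputs and eluates for both proteins and compare recovered factor relative to recovered corepressor across independent transfections. Wild type with the added NLS will show whether the addition itself alters recovery.

If localization and association return together, we will conclude that the deletion disrupts association by preventing import. The report will present the calorimetry beside the rescue, since it supplies the evidence that binding does not need the motif.

If the protein becomes nuclear but association stays low, we will check its integrity and consider a further requirement in cells. If it stays cytoplasmic, the test is uninformative, and we will move the NLS to the other terminus and repeat it. Conclusions will be limited to the expression system tested.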